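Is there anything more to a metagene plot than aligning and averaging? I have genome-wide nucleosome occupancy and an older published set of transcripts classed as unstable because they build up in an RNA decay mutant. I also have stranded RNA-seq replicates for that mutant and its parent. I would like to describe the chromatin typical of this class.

Yes, first check that each transcript builds up in your mutant. Older sets can include misclassified members, and a minority with distinctive chromatin can give the average a feature the rest lack.

Using depth-normalised, replicate-averaged coverage, calculate (mutant + 1)/(parent + 1) along each entry. Accept those showing a sustained increase of around twofold or more. Plot everything, the accepted entries and the leftovers separately, and base your description on the accepted ones. Don't assign the class any feature found mainly in the leftovers. Poorly covered entries are simply undecided.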